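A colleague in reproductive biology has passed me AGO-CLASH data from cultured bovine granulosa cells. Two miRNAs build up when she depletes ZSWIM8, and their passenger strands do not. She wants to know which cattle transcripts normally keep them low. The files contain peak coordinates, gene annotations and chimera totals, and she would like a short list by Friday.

The key job is to sort credible sites by how tightly they bind each miRNA's 3′ region, leaving the seed out of the energy calculation. That pairing is what usually sets off degradation. Cattle are mammals, so I expect the totals to be dominated by ordinary targets, and I won't impose a high read cutoff.

To get credible sites, I'll widen peaks about 10 bases upstream and model each duplex. I want a flawless seed match in a UTR or noncoding RNA, no run of eight or more mismatches beyond it, and an unbroken helix of at least six pairs within the miRNA's last 13 bases. Each paired segment must have positive vertebrate phyloP, which may mean mapping the sites onto the human alignment.

She'll get the three most negative energies per miRNA, with advice to knock down those transcripts and then delete promising sites. I'll warn her that a cattle-specific trigger would be missed. The approach has a mixed record and may not transfer, so I'll check whether bovine counterparts of known triggers come out high.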